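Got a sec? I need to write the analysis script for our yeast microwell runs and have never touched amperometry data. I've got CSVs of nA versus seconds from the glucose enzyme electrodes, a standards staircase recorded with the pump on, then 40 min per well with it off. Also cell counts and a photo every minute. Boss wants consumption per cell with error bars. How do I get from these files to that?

Convert current to concentration, fit the decline, subtract a cell-free blank, then multiply by well volume and divide by cell count. The catch is that your standards were flowing and your wells weren't. Stopping the pump can lower the current by itself, as glucose depletes around the electrode, and that can look like consumption. In a few microlitres, the peroxide that oxidase electrodes make and detect can also build up and hide consumption, though setups differ. Ask for pump-off standards and cell-free 40-minute runs in the same medium, plus the well volume and an enzyme-free electrode trace to track peroxide.

- Plot every raw trace first, mark the pump stop, and remove switching spikes.
- Average the settled part of each standard and fit current against concentration for each electrode. Use the pump-off standards, with a saturation curve if the response bends.
- Discard the settling period after the stop, using the blanks to choose one cutoff for all wells.
- If enzyme-free current stays small and blanks read correctly allowing for evaporation, convert to mM and fit a straight line over the early, linear stretch. The enzyme needs oxygen, which yeast also use, so treat late plunges with suspicion. A bench glucose assay on recovered liquid is a good check.
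- Calculate the rate as (blank slope minus sample slope) × volume / cells. With mM/min and µL, you get nmol/cell/min, so multiply by a million for fmol.
- Use the mean cell count over the fitted window, since yeast can grow 20 to 35% in 40 minutes. The photos give you that and reveal bubbles.

Expect very roughly 1 to 10 fmol/cell/min for well-fed budding yeast, which makes a handy units check.

For error bars, calculate one rate per well, average within each independent culture, and report the mean and 95% confidence interval across cultures, ideally three or more. Don't use the regression's standard error, because neighbouring points are correlated and it will be far too small. With one culture, show the SD across wells and label it technical variation.

If pump-off controls aren't available yet, scale each settled trace to the known starting glucose and label the rates provisional. If peroxide is substantial, neither scaling nor blank subtraction reliably removes it, so use the bench assay. Modelling glucose and peroxide together usually needs hours of recording and would need validating for yeast.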